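Compare optogenetic lines with ramps as well as pulses

In mouse optogenetic withdrawal assays, it is unsafe to conclude that lines with similar responses to brief pulses process the stimulus similarly. Lines that differ only modestly under pulses can differ sharply under a slow ramp. With ramped light on the hind paw, mice expressing channelrhodopsin-2 (ChR2) in nociceptors withdraw early and consistently, whereas mice expressing it in all somatosensory afferents withdraw much later on some trials. That spread lies mostly within individual animals, and an average latency does not show it.

Test both waveforms. Use a mounted, programmable blue light source, which is far steadier than a handheld fiber, and aim it at the stationary paw of an acclimated mouse. Find the 50% withdrawal threshold with five 100 ms pulses at each of five intensities, then give three pulses at each step above threshold. Give seven 15 s ramps per mouse, ending the light at withdrawal, and time responses automatically. These are workable starting values; choose peak intensity and trial spacing in a short pilot.

For each waveform, plot the cumulative latency distribution and calculate each mouse's typical latency and coefficient of variation (standard deviation divided by mean). Compare lines with the mouse as the unit, because repeated trials are not independent replicates.

Abrupt stimuli synchronize spikes more than gradual ones, and ChR2 desensitizes in sustained light, so the two waveforms deliver different neural inputs. Why the lines diverge is unresolved. Co-activated touch afferents may inhibit nociceptive transmission in the spinal cord. Alternatively, the lines may differ in light sensitivity, leaving one hovering near threshold during a ramp. Testing both waveforms is useful under either explanation.

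The contrast is established for NaV1.8-ChR2 (nociceptor) versus Advillin-ChR2 (all-afferent) mice, using 15 s ramps through a plexiglass floor. For other line pairs, opsins, ramp slopes or injury models, treat the ramp response as unknown until measured. Pulses remain useful for thresholds and intensity-latency relationships.

By default, compare lines under both pulses and slow ramps, and report within-animal variability alongside typical latency.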